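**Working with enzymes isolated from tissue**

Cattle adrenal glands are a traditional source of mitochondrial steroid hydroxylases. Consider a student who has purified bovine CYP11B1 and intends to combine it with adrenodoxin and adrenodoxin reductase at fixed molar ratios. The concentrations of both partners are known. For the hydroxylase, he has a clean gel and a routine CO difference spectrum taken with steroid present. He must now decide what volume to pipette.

Determine the concentration from the substrate-saturated ferric enzyme. Add 400 µM 11-deoxycorticosterone to approximately 1 µM protein, and make sure that the peak settles near 392 nm, lacks a low-spin shoulder and is unchanged by further steroid. With a 1 cm path, dividing A393 by 0.096 and multiplying by the dilution gives the micromolar stock concentration. Purity matters, since the coefficient is a general one and inactive heme can contribute.

The advantage of this reading is that it needs no reduction. Dithionite reduces human CYP11B1 incompletely even at substrate saturation, and the ferric remainder escapes detection by CO. If the bovine protein behaves similarly, the student's existing spectrum would lead him to add too much hydroxylase.

For a second estimate, supplement steroid-free protein with 5 mM Cymal-5 before dithionite and CO. This gives full conversion of the wild-type human enzyme, but its effect needs checking in other species. Look in the absolute spectrum for a 448 nm peak with no residual 392 nm band or 420 nm bump. Only then convert the CO-induced change using (ΔA450 − ΔA490) × dilution / 0.091.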